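Adult Drosophila males of some strains, housed singly on food in film-sealed 96-well plates, survive less well over four weeks when plates are changed weekly than when they are changed every 2–3 days. This holds for Oregon-R and Canton-S at 25°C and 60% chamber humidity, whereas w1118 flies of both sexes reach lifespans in line with published values on weekly changes. Weekly changes save labor, but you risk mistaking deaths from housing for a short natural lifespan. Moving to 48- or 24-well plates does not help.

Water droplets reportedly form and merge on the plate surfaces, but condensation is unproven as the cause of death. Food that spoils or dries could also be responsible. A fresh plate renews the food, walls and film together, so its benefit does not tell you which one matters.

1. Set up 96-well plates with 170 µL of food per well, and aspirate unanesthetized flies through a cross cut in the film. This is a workable recipe, not known to be better than others.
2. Move flies to fresh plates every 2–3 days by default. This improves four-week survival in sensitive males, but it is laborious, and whether it restores full lifespan or matches vials is unproven. Weekly changes are workable for w1118. For short assays, w1118 males also survive well for at least ten days on yeast-sucrose food in 384-well plates.
3. Keep all groups you intend to compare on the same schedule, set by the most sensitive strain.
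4. Before relying on weekly changes for other flies, house each strain and sex you plan to use for four weeks on each schedule, with at least two plates per schedule, and count deaths on the same days. If survival is similarly high on both, use weekly changes for assays of that length. If the weekly plates do worse, keep changing plates every 2–3 days, whatever the cause.

Do not assume that the tolerance of w1118 carries over to other strains, to wild-type females, or to different foods, seals or chamber conditions. For a full lifespan assay, run ordinary vials alongside the plates, and use vials if even frequently changed plates fall short. Otherwise, change plates every 2–3 days until you know that your flies tolerate a week.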